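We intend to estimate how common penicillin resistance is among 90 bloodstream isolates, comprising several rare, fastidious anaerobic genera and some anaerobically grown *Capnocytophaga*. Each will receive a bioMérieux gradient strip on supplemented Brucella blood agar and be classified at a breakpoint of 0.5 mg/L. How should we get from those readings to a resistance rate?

Simply dividing resistant readings by 90 will probably understate resistance. Resistant isolates fall into two groups: R, which strips detect, and M, which strips call susceptible. Assuming that resistant strip calls hold, the rate is (R + M)/90.

In such mixtures, strips miss about half of what agar dilution finds, so M is substantial. Its size varies by genus, so it must be measured and cannot be inferred from R. All of M lies among the strip-susceptible isolates. Retest those by agar dilution at the same breakpoint, count M, and report (R + M)/90, naming both methods.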